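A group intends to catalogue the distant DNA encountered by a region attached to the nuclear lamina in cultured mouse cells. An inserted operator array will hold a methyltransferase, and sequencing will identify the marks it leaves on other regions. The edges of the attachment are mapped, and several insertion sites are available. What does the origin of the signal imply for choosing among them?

Marks record approaches to the array, so contacts belong to its position. Flanking DNA is always nearby, so local labelling cannot vouch for distant reach. Indeed, at budding yeast pores, arrays within about 3 kb of the attachment capture several-fold to over tenfold fewer distant contacts than arrays 6–9 kb out, despite similar local counts. Because that is not established at the mouse lamina, compare close and offset arrays at one anchor, with induction, depth and no-array controls matched. If offsetting reproducibly raises only the distant count, build the catalogue there, under that coordinate.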